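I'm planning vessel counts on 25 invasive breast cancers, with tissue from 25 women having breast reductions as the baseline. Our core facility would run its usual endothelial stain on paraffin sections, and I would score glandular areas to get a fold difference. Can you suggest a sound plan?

Your baseline could read too low. Normal lobular capillaries can display CD36 without detectable CD31 or von Willebrand factor, while invasive cancer vessels show CD31, which would exaggerate the fold difference. Experience differs from lab to lab, so ask the core to co-stain a few sections per group for CD31, CD36 and laminin. Within lobules, look for CD36-only profiles with a laminin sheath and a lumen. If CD31 misses hardly any vessels, use it alone. Otherwise, my first shot would be to count every confirmed vessel bearing either marker in both groups.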